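When does a successful control fail to support a negative result?

In Chlamydia, withdrawing tryptophan switches on starvation genes, apparently proving the treatment adequate. Yet another effect, loss of the far end of one gene's transcript, appears only under harsher treatment, probably because it requires a deeper shortage.

In electron microscopy, crisp gold-labelled bacteria apparently prove the label adequate. Yet the vesicles they release remain indistinct, probably because each gathers too little gold. In both cases, the reassuring signal is easier to obtain than the one being sought.

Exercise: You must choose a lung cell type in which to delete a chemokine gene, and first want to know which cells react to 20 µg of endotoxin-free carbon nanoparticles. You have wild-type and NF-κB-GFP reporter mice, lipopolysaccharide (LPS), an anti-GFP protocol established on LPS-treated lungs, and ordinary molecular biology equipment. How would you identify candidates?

Solution: The ready-made protocol was established on an intense response, so a modest one may fall beneath its detection limit. LPS staining reassures just as the starvation genes and cell outlines do, while the carbon response could vanish like the vesicles. You might discard the right knockout target. Harsher treatment helps with Chlamydia, but here it would alter the exposure under study.

Anti-GFP staining can be blank throughout a carbon-inflamed lung, probably through insufficient sensitivity, so choose by qPCR. Give wild-type mice carbon, vehicle or LPS, with at least four independent preparations each. At 12 hours, sort lavage macrophages away from neutrophils and purify type II cells from dispase digests. Measure Cxcl1, Cxcl5, Tnf, Nfkbia and Nfkbiz, and shortlist populations in which several rise reproducibly over vehicle.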